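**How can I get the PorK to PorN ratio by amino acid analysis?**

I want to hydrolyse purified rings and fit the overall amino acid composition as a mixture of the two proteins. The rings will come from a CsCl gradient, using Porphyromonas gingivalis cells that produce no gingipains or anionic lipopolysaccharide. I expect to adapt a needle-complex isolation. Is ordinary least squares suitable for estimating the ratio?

**Best answer:** Least squares works only if those two proteins supply nearly all the amino acids. With your strain, the needle-complex method, which digests before lysing, gives chiefly OmpA-like proteins, so you would be fitting contaminants.

Lyse with detergent first, clarify and ultracentrifuge. Treat the pellet with 0.5 mg/mL lysozyme for 15 min at 37 °C in buffer containing 1% dodecyl maltoside, 500 mM NaCl, 5 mM EDTA and protease inhibitors. Pellet again, then run your gradient. PorK/N will now dominate. Check the remaining impurities by mass spectrometry, and hydrolyse your cleanest fraction.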